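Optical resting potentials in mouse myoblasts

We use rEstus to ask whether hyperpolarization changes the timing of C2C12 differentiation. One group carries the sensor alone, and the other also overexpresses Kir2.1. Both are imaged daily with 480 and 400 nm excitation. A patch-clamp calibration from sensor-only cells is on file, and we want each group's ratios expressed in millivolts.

1. Do not apply the filed curve to the Kir2.1 group. This channel can compress the sensor's response and shift it positive, independently of the potential it sets. Excitation ratios are distorted too.
2. If hyperpolarization is all you need, substitute Kir2.2, because it disturbs the sensor much less. Set its DNA dose using electrode measurements of resting potential.
3. If the question requires Kir2.1, switch both groups to rEstus2s-A79W. It largely resists the effect, and its slight slowing is harmless for daily readings.
4. Clamp cells from both groups from −120 to +80 mV, recording at both wavelengths. The effect's size in myoblasts is uncertain, so measure it. With 480 nm fluorescence normalized to −120 mV, use ΔF = F(−120) − F(+80) and loss = 1 − ΔF(channel)/ΔF(alone).
5. Plot ΔF against current density at −120 mV. Responses that fall as current grows warn that one curve will not fit all cells.
6. Convert ratios using calibration cells with matching channel expression, since the distortion grows with the amount of channel.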